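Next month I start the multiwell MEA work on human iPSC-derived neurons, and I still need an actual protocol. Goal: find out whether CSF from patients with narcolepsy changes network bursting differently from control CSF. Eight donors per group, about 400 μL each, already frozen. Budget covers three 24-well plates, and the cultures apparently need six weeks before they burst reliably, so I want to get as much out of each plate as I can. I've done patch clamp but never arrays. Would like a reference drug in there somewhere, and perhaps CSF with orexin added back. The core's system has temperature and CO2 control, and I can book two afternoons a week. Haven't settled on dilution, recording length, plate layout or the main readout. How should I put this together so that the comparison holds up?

I'd test acute exposure to 15% CSF, with every donor once on each plate, randomized and blinded. At 500 μL per well, that uses 225 μL per donor. Give each plate's remaining eight wells to artificial CSF (two), patient CSF plus 100 nM orexin A (three, rotating donors), orexin alone (one) and spares (two). Treat this pharmacological add-back as exploratory, and check that your cells express orexin receptors.

Grow the neurons with astrocytes, record weekly from week three, and exclude wells without stable bursting before assigning treatments. Pilot the dilution in spares using pooled control CSF, dropping to 10% if bursting saturates or stops. Aliquot at the first thaw.

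Run one plate per afternoon, 24 hours after feeding, since medium changes disturb firing. Equilibrate for 20 minutes at 37°C and 5% CO2, record 20 minutes of baseline, replace 75 μL with warmed CSF, and record for an hour, analyzing the last 20 minutes. Finish with 50 μM AP5 plus 10 μM NBQX as your reference, which should abolish network bursts.

Make network burst rate relative to baseline your primary readout, with detection settings fixed beforehand. Average each donor's wells, because your sample size is eight per group, enough only for large effects. Get medication histories too, since drugs in patient CSF could mimic a disease effect.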